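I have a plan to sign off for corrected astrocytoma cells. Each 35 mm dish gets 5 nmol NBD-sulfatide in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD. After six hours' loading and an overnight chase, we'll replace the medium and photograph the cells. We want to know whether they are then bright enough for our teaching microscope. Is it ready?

Something gets thrown out before we measure, which misleads if it holds a special share of the target and we then describe the whole. Purifying mitochondria from parkin-deficient flies hides a damage signal, probably by losing the injured organelles.

Our medium will indeed carry away most of the fluorescent breakdown products, and a turnover assay would have to measure them there. But we're asking only how bright the cells remain. Exported label will be just as absent whenever anyone images them this way, so the washed cells are exactly the right sample.

The loading is sensible too, since delivering anionic sulfatide like DNA beats albumin three- to fourfold in the deficient line. I'll approve the plan as written, with the old medium going to waste.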